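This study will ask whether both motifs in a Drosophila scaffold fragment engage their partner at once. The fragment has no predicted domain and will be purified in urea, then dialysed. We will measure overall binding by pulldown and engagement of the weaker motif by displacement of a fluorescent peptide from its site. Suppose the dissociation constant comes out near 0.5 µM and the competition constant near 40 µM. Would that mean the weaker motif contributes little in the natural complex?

That result alone will not support the conclusion, because it could reflect either the protein or its preparation. His-TAT-NOS1AP[400–506] from a denaturing protocol still binds nNOS fairly well but competes for the PDZ pocket about thirtyfold more weakly than native material. Whether the fly fragment is similarly affected must be checked. Nor will the gap itself be taken as damage, since a sound fragment can have a competition constant above its overall dissociation constant.

The primary comparison will therefore be against the same construct purified natively with lysozyme lysis. Both batches will be titrated at matched soluble concentrations in one buffer, and fitted using the probe's dissociation constant for that batch of partner.

If native material competes much better, we will attribute the difference to the purification protocol as a whole. Blaming denaturation specifically will require denatured and mock-treated halves of one native batch. If both preparations compete weakly, we will report weak engagement as a property of this construct under these conditions. In either case, conclusions about the motif will rest on the native batch.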